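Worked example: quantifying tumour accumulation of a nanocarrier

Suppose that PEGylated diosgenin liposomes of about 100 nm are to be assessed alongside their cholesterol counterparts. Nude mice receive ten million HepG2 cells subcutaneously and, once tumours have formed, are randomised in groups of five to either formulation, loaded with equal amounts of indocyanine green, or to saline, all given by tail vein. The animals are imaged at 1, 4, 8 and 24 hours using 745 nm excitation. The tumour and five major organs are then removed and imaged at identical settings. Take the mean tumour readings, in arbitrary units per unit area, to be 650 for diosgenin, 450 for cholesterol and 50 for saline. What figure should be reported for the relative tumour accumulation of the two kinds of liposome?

The figure to report is 1.5, meaning that the diosgenin liposomes gave 50% more tumour-associated dye signal than the cholesterol liposomes at 24 hours.

The saline tumours contain no dye, so their reading represents tissue autofluorescence and instrument background, which must be removed from both groups. This leaves 650 − 50 = 600 for diosgenin and 450 − 50 = 400 for cholesterol, and 600/400 = 1.5. Dividing the raw readings would give 1.44 and slightly understate the difference.

One might wonder whether diosgenin, which has some antiproliferative activity, could distort the comparison by shrinking the tumours. It would have to change their size or structure substantially within a day of a single dose, which is unlikely. The animals were also randomised, and the readings are expressed per unit area, so modest size differences have little effect. With equal dye doses and identical imaging settings, the corrected signals can be compared directly.

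The relative accumulation, measured by indocyanine green fluorescence, is therefore 1.5-fold, with a confidence interval to be calculated from the five individual readings in each group.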